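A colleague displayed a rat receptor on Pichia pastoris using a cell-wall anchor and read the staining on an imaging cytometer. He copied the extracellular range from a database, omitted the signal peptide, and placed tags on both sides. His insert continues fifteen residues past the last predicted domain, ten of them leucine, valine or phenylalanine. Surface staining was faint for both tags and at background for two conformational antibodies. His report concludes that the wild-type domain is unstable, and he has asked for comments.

The conclusion is premature, because the insert contains more than the domain. Database ranges mark membrane topology, and this one includes a hydrophobic membrane-proximal stretch. Like a retained signal peptide, such a stretch can sharply lower both tags and nearly eliminate conformational binding. The likely cause is aggregation and retention during secretion, and his fusion must be secreted whichever anchor or instrument he uses.

He should remove the stretch, cutting at a nearby exon junction if that preserves the fold, structural cysteines and needed epitopes. He should then compare both constructs in three independent inductions, fixing exposure on a separate, well-displayed control. For every stain, he should divide the geometric mean surface intensity by the trimmed value. Low ratios for both tags indicate poorer display, and lower antibody ratios suggest a folding penalty as well.

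The supporting evidence concerns one protein, so rescue is not guaranteed. Instability becomes a reasonable explanation if the trimmed version displays well and still binds poorly. Both problems can be present together.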